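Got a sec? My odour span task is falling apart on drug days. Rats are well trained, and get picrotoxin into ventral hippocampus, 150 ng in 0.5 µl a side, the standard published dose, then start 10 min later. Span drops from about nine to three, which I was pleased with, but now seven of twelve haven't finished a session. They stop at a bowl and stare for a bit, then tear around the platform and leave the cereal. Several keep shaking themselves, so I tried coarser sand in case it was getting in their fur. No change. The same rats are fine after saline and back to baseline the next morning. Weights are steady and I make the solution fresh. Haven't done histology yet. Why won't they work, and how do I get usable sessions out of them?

I think they're having seizures. Staring, wet dog shakes and sudden running after picrotoxin are characteristic, and ventral hippocampus is particularly seizure prone. Although 150 ng a side is considered subconvulsive, it can cause seizure signs there even without added stress. This varies between labs, so check it in your own rats. Signs tend to appear 5 to 30 minutes after infusion, just when you're testing, and recovery by morning fits. I wouldn't interpret the span drop as a memory effect, even in the finishers, since mild seizures or hyperactivity could stop them sampling the odours properly.

Pause the infusions and speak to your vet and licence holder, as repeated episodes can kindle seizures. Agree which rats can continue, plus a rescue plan for prolonged or recurring seizures. Score any videos for staring, shakes, wild running, facial twitching, forelimb clonus and loss of posture, and see whether these track the span drop or worsened across infusions.

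Most likely the dose is simply too high for your preparation. Also have someone check the calculation, which should give 0.3 mg/ml, and confirm that the drug dissolves fully and the pump delivers correctly. Spread towards amygdala or entorhinal cortex, or into the ventricle, is the other candidate, especially if the same rats always react. Check injector projection now and get histology on any you retire.

Once cleared to restart, pilot about 25 to 50 ng a side in a few rats, ideally drug naive, moving to 75 only if there are no signs. Be cautious above that, as even 100 ng can cause shakes and occasional convulsions. Infuse over one to two minutes, leave several days between doses, and watch for an hour, initially in an enclosed box so they can't fall. Stop testing at any seizure sign. Hippocampal recording is the best check, because focal seizures can be invisible.

For usable sessions, choose a dose that leaves sniffing time, movement, digging latency and cereal eating normal, and add simple odour discrimination trials to show they can still perform. Set exclusions beforehand and report signs for every infused rat. If span only falls at doses that cause seizure signs, consider a milder manipulation, such as partial chemogenetic inhibition of interneurons, with the same monitoring. You can go back to your usual sand.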